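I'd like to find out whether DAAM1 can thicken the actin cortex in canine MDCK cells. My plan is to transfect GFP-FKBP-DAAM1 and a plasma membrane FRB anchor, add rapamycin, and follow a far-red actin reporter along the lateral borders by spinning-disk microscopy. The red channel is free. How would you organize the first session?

Put free mCherry-FKBP into the same cells and see what 1 µM rapamycin alone moves. Intact actin holds back DAAM1 recruitment in HeLa cells, so an unchanged MDCK cortex could simply mean it never arrived.

Should enough DAAM1 reach the borders, proceed as planned. Should both proteins stay put, check the drug and anchor. Should only mCherry move, try 500 nM latrunculin A in that dish. If DAAM1 still stays behind, investigate tag access and other tethers. If it relocates, use both drugs, then film regrowth after washing into medium that retains rapamycin.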